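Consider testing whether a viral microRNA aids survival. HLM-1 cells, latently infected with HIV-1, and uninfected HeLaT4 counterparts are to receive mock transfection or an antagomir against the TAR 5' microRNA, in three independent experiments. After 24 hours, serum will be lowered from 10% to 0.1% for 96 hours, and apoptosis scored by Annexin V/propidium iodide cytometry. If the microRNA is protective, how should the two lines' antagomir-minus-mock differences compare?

HLM-1 cells carry the provirus and can make short TAR-containing transcripts even during latency, so they have a source of the microRNA. HeLaT4 cells do not. If the microRNA protects against serum starvation, blocking it should remove protection only in HLM-1.

The antagomir might itself kill cells or disturb their cycle, which a mock transfection would not reveal. However, both lines are HeLa derivatives receiving the same oligonucleotide and the same starvation, so general toxicity should raise apoptosis to a broadly similar extent in each. The HeLaT4 difference measures that contribution in cells lacking the target. To mimic protection, toxicity would have to strongly favour HLM-1, and nothing here suggests that it would. Subtracting each line's own mock value also allows for different baseline death rates.

The antagomir-minus-mock difference in Annexin V-positive cells should therefore be clearly positive and larger in HLM-1, while in HeLaT4 it should be near zero, or small if the reagent is mildly toxic.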